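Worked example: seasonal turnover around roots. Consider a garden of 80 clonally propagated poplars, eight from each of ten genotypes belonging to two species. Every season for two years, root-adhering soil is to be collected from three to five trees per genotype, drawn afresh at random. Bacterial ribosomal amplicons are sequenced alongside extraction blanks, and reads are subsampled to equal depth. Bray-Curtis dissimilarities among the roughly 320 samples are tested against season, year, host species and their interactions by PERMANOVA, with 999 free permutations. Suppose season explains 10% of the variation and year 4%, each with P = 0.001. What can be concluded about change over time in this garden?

I first wonder about the free permutations, because 320 samples from 80 trees means each tree appears about four times. Could that manufacture a time effect? Trees are drawn afresh at random, and every genotype appears on every date, so persistent tree differences are not aligned with season or year. They mostly enter the residual, making the time tests, if anything, conservative. With roughly 320 samples, chance would give season about 1% of the variation and year about 0.3%, so the observed effects are around ten times larger. The dependence matters much more for host species, whose real replicates are the ten genotypes.

Could unequal dispersion be masquerading as a shift? With large, nearly balanced groups, PERMANOVA is fairly robust to that, and spread alone is unlikely to explain 10%.

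I would conclude that bacterial composition around these roots really changed over time, differing among seasons and between the two years, with most variation lying outside those two main effects. P = 0.001 is simply the smallest value that 999 permutations allow. The result describes relative abundances in this garden over these two years, and the season-by-year interaction will indicate how closely the seasonal pattern repeated.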